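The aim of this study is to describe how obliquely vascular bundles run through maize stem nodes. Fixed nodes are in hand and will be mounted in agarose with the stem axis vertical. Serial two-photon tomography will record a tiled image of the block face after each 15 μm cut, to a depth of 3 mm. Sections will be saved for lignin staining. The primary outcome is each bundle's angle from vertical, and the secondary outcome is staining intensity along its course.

Angles will be calculated only after plane positions have been corrected against embedded spheres. Block-face stacks can accumulate up to a few hundred microns of lateral drift, chiefly in one direction, despite close agreement between neighbours. Over our depth, 300 μm would give a vertical bundle an apparent slope of almost 6°. Tissue-based alignment cannot distinguish this from real obliquity, and stage records omit movement relative to the stage. A sphere's cross-sections are concentric, so displacement of their centres measures the error directly.

**Embedding.** Fluorescent agarose beads of about 90 μm will surround each node. They must remain detectable in the stained sections. We will target a few hundred per plane and require at least 20 for affine registration, since sparse beads sharply reduce accuracy.

**Detection.** Stitched planes will undergo U-Net segmentation and watershed separation. A radially symmetric fit will supply each bead's centre, radius and centre uncertainty σ. Poor fits and implausible radii will be excluded. Beads will be paired across successive planes by nearest neighbour and retained if they occur in two or more physical sections. A subset will be reserved for validation.

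**Estimation.** With one plane fixed at zero, all offsets d will be estimated jointly by minimising Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²) over beads b shared by planes i and j. The y offsets will be obtained likewise.

**Outcomes.** Offsets will be subtracted from bundle coordinates, giving arctan[(Δy − Δd_y)/Δz] in the y–z plane and the equivalent in x–z. Each stained section's identity and orientation will be recovered from its bead pattern, followed by coarse alignment and an affine fit of bead centres to the corrected volume.

**Validation.** Reserved beads must show no systematic lean. Because the anticipated drift rests on a single instrument and its cause is unconfirmed, we will plot our own offsets, with uncertainties, against depth and compare any trend with blade travel.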